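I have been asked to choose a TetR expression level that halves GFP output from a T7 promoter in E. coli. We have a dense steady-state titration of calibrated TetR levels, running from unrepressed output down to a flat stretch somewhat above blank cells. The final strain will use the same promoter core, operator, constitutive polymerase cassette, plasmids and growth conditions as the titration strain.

The core and polymerase supply are identical in the titration and the final strain. Repressed T7 promoters have a residual leak proportional to polymerase level divided by the core's activation constant, so a fitted floor misleads when carried to another core or polymerase level. Neither changes here, and the measured floor already contains whatever leak applies.

I will fit the ordinary curve, G = floor + (top − floor)/[1 + (R/K)^n], where R is TetR level, K the midpoint and n the steepness. Then I will read off the R at which G equals half of top.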